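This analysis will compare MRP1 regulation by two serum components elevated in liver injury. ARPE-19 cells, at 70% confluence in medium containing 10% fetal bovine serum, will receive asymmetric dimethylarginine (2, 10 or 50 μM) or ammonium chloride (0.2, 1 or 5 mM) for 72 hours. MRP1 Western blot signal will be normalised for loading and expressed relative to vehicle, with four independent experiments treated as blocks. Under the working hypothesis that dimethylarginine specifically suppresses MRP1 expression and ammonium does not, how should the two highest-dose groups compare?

The hypothesis predicts that 50 μM dimethylarginine will lower normalised MRP1 below the vehicle value of 1, while 5 mM ammonium chloride will leave it near 1. A graded decline across 2, 10 and 50 μM dimethylarginine would strengthen that reading, although the hypothesis does not specify the size of the fall.

Three days of exposure raises the question of whether a decrease could simply reflect injured cells. That would require dimethylarginine to cause substantial damage at 50 μM, which is unlikely in a robust line growing in 10% serum. It is an endogenous nitric oxide synthase inhibitor, and the medium contains a several-fold or greater excess of competing arginine. Ammonium chloride at 5 mM is the more plausible stressor, since it can raise lysosomal pH and slow growth somewhat, but this dose is generally tolerated. Any MRP1 loss from that stress would also narrow the predicted gap. Modest differences in cell number will be absorbed by normalising for loading, so general toxicity is not a credible source of the expected pattern.

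The two highest-dose groups will be compared directly, and each against vehicle, using log-transformed, loading-normalised signals with experiment as the block. The confidence interval for ammonium will show how large an effect can be excluded. The expectation stands: MRP1 should be lower with 50 μM dimethylarginine than with 5 mM ammonium chloride, which should remain close to vehicle.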